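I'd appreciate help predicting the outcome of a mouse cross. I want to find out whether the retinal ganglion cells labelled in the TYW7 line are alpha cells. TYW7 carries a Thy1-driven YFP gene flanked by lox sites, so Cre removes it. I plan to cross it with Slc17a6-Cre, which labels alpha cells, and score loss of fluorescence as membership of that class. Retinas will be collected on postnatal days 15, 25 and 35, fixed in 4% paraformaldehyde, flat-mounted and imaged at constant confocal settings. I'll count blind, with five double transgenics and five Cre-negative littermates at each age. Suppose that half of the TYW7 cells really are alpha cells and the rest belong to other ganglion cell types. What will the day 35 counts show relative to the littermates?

I'll follow a TYW7 cell that is not an alpha cell, since the test depends on its staying fluorescent. Like other retinal ganglion cells, it signals to the brain with glutamate, which it loads into vesicles using VGLUT2. That transporter is encoded by Slc17a6. The cell therefore turns on Slc17a6-Cre as it differentiates, around or before birth, and cuts out its YFP gene permanently. An alpha cell does exactly the same. The driver does label alpha cells, but it labels essentially all the other ganglion cells too.

How much of this would spoil the test? Occasional stray recombination would only nudge the expected 50% loss. Here, Cre expression in non-alpha cells is the driver's normal behaviour, and it has weeks to act, so I expect it to remove nearly the whole other half.

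Could leftover YFP keep some cells visible? The protein persists for days after excision, but Thy1 transgenes generally become strongly expressed after birth, so many cells will lose the gene before making much. Any residual signal at day 15 should have gone by day 35. A few cells might escape recombination, but their survival would say nothing reliable about their type.

At day 35, I therefore expect almost no YFP-positive ganglion cells in the double transgenics, against normal counts in the Cre-negative littermates. The loss will be close to 100% even though only half are alpha cells, and scoring it as planned would wrongly assign them all to that class. I would instead stain TYW7 retinas for osteopontin and SMI-32 and check soma size and dendritic shape, or cross to the much more selective Kcng4-Cre, which should give roughly the 50% loss. The Slc17a6 cross is useful as a positive control for excision.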